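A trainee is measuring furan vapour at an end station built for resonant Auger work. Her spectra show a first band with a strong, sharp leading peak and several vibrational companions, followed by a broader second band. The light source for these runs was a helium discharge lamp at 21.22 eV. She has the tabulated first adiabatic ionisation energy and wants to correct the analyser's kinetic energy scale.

Question 1. When would the sharp leading peak be a poor reference, and does that apply here?

Answer. It can fail under resonant core excitation, when nuclear motion redistributes vibrational intensity and obscures the origin. The band with the least altered envelope is then preferable. Her 21.22 eV photons fall hundreds of eV short of furan's core excitations, so the origin is a sound reference.

Question 2. How should she correct the scale?

Answer. She fits the origin, which is the first band's strong peak at highest kinetic energy, to obtain KE_0. With the adiabatic energy IE, she calculates Δ = (21.22 eV − IE) − KE_0 and adds Δ to the whole axis. Switching to the broader band would only cost precision.

Question 3. What should she check and report?

Answer. She checks that repeat scans at the same settings give the same Δ, and that the second band falls at its known binding energy. She reports Δ with an uncertainty covering the fit, the tabulated energy and any drift.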